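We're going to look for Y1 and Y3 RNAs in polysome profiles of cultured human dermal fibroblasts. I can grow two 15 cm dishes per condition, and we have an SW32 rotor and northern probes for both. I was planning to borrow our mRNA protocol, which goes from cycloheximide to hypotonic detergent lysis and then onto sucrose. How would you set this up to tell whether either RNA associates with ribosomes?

I would run your protocol beside a formaldehyde series reaching 2%, well above the customary dose. Native gradients can leave a ribosome-associated small RNA entirely in the light fractions. Whether Y RNAs behave that way is unsettled, which is why you should compare.

1. At 80% confluence, add 100 µg/mL cycloheximide for 5 minutes, and include it in later solutions.
2. Rock each pair of dishes for 10 minutes at room temperature in serum-free medium containing 0, 0.5, 1 or 2% methanol-free formaldehyde. Bring glycine to 100 mM, then rinse twice with cold PBS.
3. Take up the cells in 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl containing DTT and protease and RNase inhibitors. Add 0.5% each of Triton X-100 and deoxycholate.
4. Sonicate on ice with a microtip at about 30%, five times for 10 seconds. Clear at top speed for 10 minutes, filter at 0.45 µm and measure lysis yield.
5. Layer onto 10–50% sucrose in 20 mM HEPES pH 7.6, 100 mM KCl and 5 mM MgCl₂ plus inhibitors. Spin at 32,000 rpm for 2.5 hours.
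6. To 400 µL per fraction, add 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT, then 0.4 mg proteinase K. Shake for one hour each at 42°C and 55°C, and purify the RNA.
7. Calculate the share at 40S or heavier for each Y RNA and an unrelated cytoplasmic small RNA of comparable abundance.

If a Y RNA accompanies ribosomes unfixed, stay with native gradients. If it remains light throughout, claim no association. If it and the control shift together, suspect bystander capture and reduce the dose. If it shifts selectively, take the lowest dose combining near-maximal retention with good lysis, and tolerate the broader peaks. Then confirm with an unfixed pulldown of the aptamer-tagged Y RNA, blotting for ribosomal proteins against the aptamer alone.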